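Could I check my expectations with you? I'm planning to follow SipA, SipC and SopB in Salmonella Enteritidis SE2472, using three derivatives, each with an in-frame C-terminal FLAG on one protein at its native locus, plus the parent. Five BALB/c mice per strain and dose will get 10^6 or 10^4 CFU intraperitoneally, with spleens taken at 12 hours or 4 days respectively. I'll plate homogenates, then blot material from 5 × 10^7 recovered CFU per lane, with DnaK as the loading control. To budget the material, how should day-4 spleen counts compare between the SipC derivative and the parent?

SipC is part of the SPI-1 translocon, so my first thought is whether a C-terminal FLAG could impair it enough to lower the counts. The tag is only eight residues, in frame and at the native locus, so a substantial defect is unlikely. More decisively, SPI-1 matters mainly for crossing the intestinal epithelium, and intraperitoneal injection bypasses that step. Growth in the spleen depends largely on SPI-2 and survival in macrophages, so even a poorly functioning SipC should make little difference by day 4.

As for material, BALB/c mice are highly susceptible, and 10^4 CFU should expand to roughly 10^7–10^8 per spleen by then, with severalfold variation between animals. At 5 × 10^7 recovered CFU per lane, that is on the order of one lane per spleen, so allow for recovery losses and for pooling within each group.

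Budget the same for both strains, because the SipC derivative's day-4 spleen counts should match the parent's within ordinary mouse-to-mouse scatter.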